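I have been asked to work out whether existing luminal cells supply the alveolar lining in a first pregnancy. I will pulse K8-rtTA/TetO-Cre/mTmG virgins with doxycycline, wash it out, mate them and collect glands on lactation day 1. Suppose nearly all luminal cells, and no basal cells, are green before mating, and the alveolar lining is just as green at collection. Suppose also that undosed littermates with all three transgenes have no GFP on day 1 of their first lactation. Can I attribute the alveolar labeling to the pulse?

The usual approach is to treat every green cell as a descendant of one marked during the pulse, and its weakness is that recombination without doxycycline looks exactly the same. That matters with K14-rtTA/TetO-Cre, which yields small luminal clones at lactation in never-induced mice despite strictly basal labeling in induced virgins. A claim built on a few clones in an unexpected lineage can then be wrong.

My case has the evidence needed to set that worry aside. The undosed littermates match my traced mice in transgenes, colony, parity and stage, and they are blank. That fits the behavior of K8-rtTA, which has no detectable leak in a first pregnancy with this Cre and reporter. My signal also fills the same lineage that was almost completely labeled before mating.

So the work can follow the ordinary steps.

First, I will stain the premating glands for luminal and basal markers and calculate the starting fraction as GFP-positive luminal cells divided by all luminal cells.

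Second, I will stain the lactating glands the same way, choosing fields without looking at the green channel and scoring ducts and alveoli separately. The littermate sections will go through the same imaging settings.

Third, I will calculate one labeled fraction per mouse for each compartment, since fields from one animal are not independent replicates.

Fourth, I will compare the fractions before and after pregnancy and put a confidence interval on the difference. A substantial contribution from unlabeled cells would dilute the green population, although dilution would not tell me which cells were responsible. A fraction that stays near its starting value means that the marked population accounts for essentially all of the lining, within the precision of my counts.

With the outcome I have supposed, I will attribute the labeling to the pulse and report that preexisting luminal cells supply the alveolar lining in the first pregnancy.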